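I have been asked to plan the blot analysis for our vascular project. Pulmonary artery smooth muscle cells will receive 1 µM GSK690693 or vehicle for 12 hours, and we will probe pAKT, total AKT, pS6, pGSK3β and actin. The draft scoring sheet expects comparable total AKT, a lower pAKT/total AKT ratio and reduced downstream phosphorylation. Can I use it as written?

What would make this sheet misleading? It would fail if treatment itself weakened the total AKT band. That happens with some long exposures to ATP-competitive inhibitors, such as a day of high-dose capivasertib in gallbladder cancer cells. Good samples can then be rejected, and the shrinking denominator pushes the ratio upward.

My job, though, is pulmonary artery smooth muscle cells with 1 µM GSK690693 for 12 hours. Under those conditions total AKT holds steady, so it is a sound denominator, and an odd AKT band deserves the ordinary check for loading or transfer trouble.

The direction on the sheet is right as well. Drugs of this class usually raise pAKT, but this treatment lowers it in these cells.

I will therefore divide pAKT by total AKT in each lane and express the result relative to vehicle, checking actin as I normally would. I am keeping the sheet, and will pass evenly loaded samples with comparable total AKT, a lower ratio, and reduced pS6 and pGSK3β.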